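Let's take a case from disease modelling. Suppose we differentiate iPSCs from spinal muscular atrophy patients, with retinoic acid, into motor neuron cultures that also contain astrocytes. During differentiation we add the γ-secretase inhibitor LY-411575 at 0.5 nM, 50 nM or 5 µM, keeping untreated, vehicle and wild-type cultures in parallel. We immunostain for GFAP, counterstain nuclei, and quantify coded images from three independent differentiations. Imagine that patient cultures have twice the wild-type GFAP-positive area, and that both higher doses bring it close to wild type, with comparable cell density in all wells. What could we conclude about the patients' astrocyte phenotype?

Your final number starts with progenitors, which can remain progenitors, become neurons, become astrocytes or die. Those that become astrocytes must then stay attached, express GFAP and spread enough to be counted as stained area.

Death is the first exit to consider, since a drug that killed astrocytes would also shrink that area. To halve it, though, the drug would have to remove roughly half of the GFAP-positive cells. If they are a substantial part of the culture, that should lower the nuclear count, and your densities are comparable. Loss of a small population could be hidden, but similar results at 50 nM and 5 µM fit a saturated effect on γ-secretase better than nonspecific toxicity, which should worsen over a hundredfold range. Killing is an unlikely explanation.

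The likelier route is a change of fate. Notch signalling needs γ-secretase and promotes astrocyte differentiation, so inhibition during this period should steer progenitors towards neurons, lowering GFAP without emptying the well. That is the intended action of the drug. It could also happen in healthy cultures, so it limits what you can say about the cause of the patient excess without undermining its suppression.

At the imaging step, area merges cell number with cell size and GFAP expression. Either could produce a twofold difference, so the result is best described as excess GFAP-positive area. Scoring nuclei for an astrocyte marker such as SOX9, alongside GFAP, would help separate them.

You could conclude that the patient cultures have an increased GFAP-positive astroglial phenotype, and that γ-secretase inhibition during differentiation brings it close to wild type at 50 nM and above, without evident cell loss. Reduced Notch-dependent astrocyte differentiation is the likeliest explanation. Claiming that Notch is abnormally active in the patients' cells, or that their astrocytes now function normally, would need direct measurements of those things.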